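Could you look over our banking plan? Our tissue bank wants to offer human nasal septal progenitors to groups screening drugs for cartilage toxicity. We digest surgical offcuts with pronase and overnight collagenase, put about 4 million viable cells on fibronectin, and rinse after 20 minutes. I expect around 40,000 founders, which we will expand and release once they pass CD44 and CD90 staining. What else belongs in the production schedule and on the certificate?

The customary approach equates attached cells with the roughly 1% that are progenitors, but fibronectin binding is not specific to them. About half of a septal digest can stick, well above even the articular figure of 10%.

1. Schedule for 0.55 × 4 million, or 2.2 million founders, with capacity for 2.8 million. At 5,000 cells/cm², reserve up to 560 cm².
2. Record each lot's yield as input minus cells recovered in the supernatant and rinses. Verify it microscopically, because handling losses inflate it. Laboratories report mixed results, so let your own lots set the specification.
3. Label the vials "fibronectin-adherent septal cells". Culture raises CD44 and CD90 regardless of selection, so your release test cannot certify enrichment.
4. Bank unattached and unsorted cells too. Expect similar growth, and promise no matrix gain over unsorted cells. Collagen expression and the multipotency of unattached cells are disputed, so compare all three at equal passage, across several donors, for collagens I and II, three-dimensional matrix, and bone, fat and cartilage differentiation.
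5. If customers require progenitors, add low-density cloning and demonstrate sustained proliferation.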